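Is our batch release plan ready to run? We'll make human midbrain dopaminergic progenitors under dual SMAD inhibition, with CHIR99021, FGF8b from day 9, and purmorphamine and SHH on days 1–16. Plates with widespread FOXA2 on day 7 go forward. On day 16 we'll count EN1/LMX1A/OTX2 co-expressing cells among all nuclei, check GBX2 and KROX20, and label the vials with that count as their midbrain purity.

Your day 7 gate made me pause, because passing an early check can conceal failure at a later step. A mutant protein-disposal complex, for instance, can assemble normally and still fail to get its target destroyed. In cultures like yours, widespread FOXA2 can prompt people to stop purmorphamine and report success while EN1 stays low.

That error requires the early marker to stand in for final identity, and yours never does. FOXA2 only selects which plates continue, on the full course of agonist. The number on the vial comes from EN1 co-expression measured at harvest, so any shortfall would appear in the figure that you report.

Keep the day 7 gate as a way of discarding failed plates, and run the plan as it stands.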